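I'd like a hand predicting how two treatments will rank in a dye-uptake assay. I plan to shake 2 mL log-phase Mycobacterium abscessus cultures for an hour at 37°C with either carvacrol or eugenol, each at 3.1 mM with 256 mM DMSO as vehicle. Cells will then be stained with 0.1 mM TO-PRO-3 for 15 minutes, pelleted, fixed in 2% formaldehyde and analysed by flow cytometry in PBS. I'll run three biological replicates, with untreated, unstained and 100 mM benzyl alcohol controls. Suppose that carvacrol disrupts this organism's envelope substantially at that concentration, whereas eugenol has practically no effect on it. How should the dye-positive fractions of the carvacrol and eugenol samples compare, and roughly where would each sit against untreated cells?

Let's walk the cells through the tube and see what else could let dye in. First comes the vehicle. We convert 256 mM DMSO to about 1.8% by volume, which is well below what we'd expect to breach a mycobacterial envelope in an hour. Both treatments contain the same amount, so at most it should add a small shared offset. The phenols are at roughly 0.5 mg/ml, within their solubility, and although some may escape into the headspace or plastic, we've been given that carvacrol is effective at this dose.

Next we have the dye and fixative. TO-PRO-3 at 0.1 mM is generous, and it binds noncovalently. If we carry over 1 to 2% with the pellet, roughly 1 to 2 µM remains during fixation, enough to stain any newly leaky cells. To erase our comparison, though, formaldehyde would have to open most intact cells. It mainly crosslinks proteins and leaves the waxy mycolic acid barrier largely in place, and we have no alcohol or detergent extraction afterwards. Some extra background is therefore more likely than universal staining, and the untreated sample will show its size. A wash before fixing and prompt analysis would keep it down.

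Finally, pelleting and resuspension in PBS can leave M. abscessus in clumps, where one leaky cell makes a whole event positive. That can inflate the fractions, but with consistent dispersal and gating it is unlikely to hide substantial damage.

So we expect carvacrol to give a clearly higher dye-positive fraction than eugenol. Carvacrol should sit well above untreated cells, in the same direction as the benzyl alcohol control, while eugenol should sit at or only slightly above the untreated baseline. We can't derive exact percentages from these facts. A DMSO-only tube would identify the source of any small eugenol offset, but the ranking should hold as planned.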